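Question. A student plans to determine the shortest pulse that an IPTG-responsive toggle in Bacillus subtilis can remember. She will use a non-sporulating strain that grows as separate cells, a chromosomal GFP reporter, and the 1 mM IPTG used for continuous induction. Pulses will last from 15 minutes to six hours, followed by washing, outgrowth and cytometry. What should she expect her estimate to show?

Model answer. Cell chains often confuse Bacillus cytometry, but this strain grows singly.

The weak point is that one input level, inherited from a more forgiving use, decides every outcome. Responses that need a stronger test then appear absent. Similarly, an antibody stain adequate for strongly expressing tumour cells overlooks most weak expressers, although they do contain the protein.

Long exposures resemble the bright cells and short ones the dim cells, so her estimate may be too long and be mistaken for an intrinsic limit. In E. coli toggles, a fivefold dose increase can cut the minimum from hours to about 30 minutes. For Bacillus this is only a suspicion.

To settle it, she should combine 1, 2.5, 5 and 10 mM with 15, 30 and 60 minutes and a proven duration. She should check growth, wash twice and score cells after several doublings, when a pulsed control without the feedback repressor should be off. Before naming a minimum, she should raise the dose until it stops helping or becomes toxic.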